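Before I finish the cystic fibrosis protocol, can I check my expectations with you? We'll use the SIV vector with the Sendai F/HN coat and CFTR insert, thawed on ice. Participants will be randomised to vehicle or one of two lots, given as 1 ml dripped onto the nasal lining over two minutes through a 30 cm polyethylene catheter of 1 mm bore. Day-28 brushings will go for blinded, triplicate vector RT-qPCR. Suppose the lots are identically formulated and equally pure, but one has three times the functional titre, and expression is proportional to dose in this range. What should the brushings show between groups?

F/HN needs an intact envelope to get the vector into airway cells, so I wonder first about damage or sticking in the catheter. But 1 ml over two minutes through that bore gives a wall shear of roughly 85 per second, which is very gentle. Contact lasts only about 30 seconds, and identically formulated lots should lose a similar fraction to the plastic, preserving their ratio.

So I'd expect no vector RNA above background with vehicle, and roughly three times the mean level with the stronger lot as with the weaker. That's about 1.6 cycles earlier after normalising to a reference gene, though individual participants will scatter and may overlap.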